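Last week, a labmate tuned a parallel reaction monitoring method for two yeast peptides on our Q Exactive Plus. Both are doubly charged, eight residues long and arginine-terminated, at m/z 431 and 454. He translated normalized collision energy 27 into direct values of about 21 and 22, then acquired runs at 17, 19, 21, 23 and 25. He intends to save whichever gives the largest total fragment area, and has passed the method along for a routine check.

His search probably missed the best setting. For peptides like these, it is usually 10-12, roughly half the translated value. They seem to fragment so readily that even 17 destroys useful ions.

Before saving anything, he should run direct energy 10, the minimum available, followed by 12, 14 and onward until the area clearly shrinks. That will also reveal whether either peptide is an exception. A steady fall from the first run is a valid outcome. He should then adopt 10, stating that the instrument prevented him from looking lower.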